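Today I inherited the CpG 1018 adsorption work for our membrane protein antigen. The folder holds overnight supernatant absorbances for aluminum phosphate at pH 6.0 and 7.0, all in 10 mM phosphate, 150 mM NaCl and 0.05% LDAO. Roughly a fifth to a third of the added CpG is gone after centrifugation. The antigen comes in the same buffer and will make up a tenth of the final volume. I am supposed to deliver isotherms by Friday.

The charges bother me. CpG and aluminum phosphate are both negative, so I expect little binding. My first suspect is LDAO, which at 0.05% can deplete free CpG even at pH 7 in this much salt. Protonated detergent probably precipitates it, and a clear tube would not rule that out.

Normalizing to CpG in the same buffer will not rescue the data. That control can lose CpG too, pushing my estimate in either direction. Above all, I need a reference with neither aluminum nor detergent. The evidence is slim and labs disagree, so I will test our system directly.

1. I will add up the LDAO sources. Antigen alone contributes 0.005%, even with detergent-free diluent.
2. I will make aluminum-free CpG in triplicate with 0, 0.005% and 0.05% LDAO at both pH values.
3. I will mix for two hours, refrigerate overnight and centrifuge as for the samples.
4. Using matched blanks, I will calculate mg/mL as A260/(25.6 × path length in cm).
5. I will divide by the detergent-free concentration to get recovery. Wherever it is low, I will leave out ingredients singly to identify the cause.
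6. Only where recovery is complete within replicate error will I add aluminum, calculate 1 − (supernatant/control) and fit isotherms. Some true binding may remain.
7. I will measure zeta potential without CpG to see whether that binding is plausible.

If LDAO is the cause, I will find the lowest level that keeps our protein soluble. Even traces may cause losses with antigen present, so the finished mixture needs checking fresh and after storage.

My fallback is to adsorb 0.3 mg/mL CpG to 0.75 mg/mL aluminum hydroxide before adding antigen. I would keep phosphate near 2 mM, since high phosphate turns that surface negative too.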